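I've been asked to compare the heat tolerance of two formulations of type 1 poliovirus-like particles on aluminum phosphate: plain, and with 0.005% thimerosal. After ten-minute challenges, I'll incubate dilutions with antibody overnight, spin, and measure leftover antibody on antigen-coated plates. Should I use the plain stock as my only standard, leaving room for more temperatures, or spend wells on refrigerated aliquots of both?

With one standard, some samples would reach the plate in different company from their calibrator. Whatever accompanies a sample can hinder the reaction that reports it, and a cleaner standard never shows this. In seawater dye assays, negatively charged surfactants mask positively charged ones, probably by pairing with them and keeping the dye off.

What survives my spin? The adjuvant pellets, but thimerosal stays dissolved. Even unheated, it lowers the maximum optical density and changes the slope, apparently by affecting the coating antigen or antibody. My assay reads less colour as more antigen, so I could overstate what survives, by an unknown amount.

I'll spend the wells. The thimerosal formulation can't borrow the plain curve. Each formulation gets an unheated 4 °C reference, identical down to the preservative, diluted alike and run alongside. I'll fix its plateaus and slope for its own heated samples only, then calculate percent remaining as 100 × reference EC50/sample EC50.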